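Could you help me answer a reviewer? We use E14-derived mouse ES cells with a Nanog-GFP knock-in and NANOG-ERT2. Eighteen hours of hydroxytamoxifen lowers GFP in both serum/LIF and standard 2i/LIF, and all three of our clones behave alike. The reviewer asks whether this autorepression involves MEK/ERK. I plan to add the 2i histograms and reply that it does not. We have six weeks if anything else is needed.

Hold that reply until you have tried PD0325901 alone in serum/LIF. The CHIR99021 in 2i lets phosphorylated ERK recover from about hour 8 after feeding, even with 1 µM PD and no tamoxifen. Over half your assay may therefore have had ERK signalling. PD alone maintains the block, and I expect it to eliminate your repression.

Start by adapting the clones for two passages to serum/LIF containing no inhibitor, 1 µM PD, 3 µM CHIR, or both, alongside your usual 2i.

Next, blot phosphorylated and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, loading PD and 2i together. Not every lab sees the same behaviour, so establish it in your clones.

Then repeat the 18-hour assay in biological triplicate, confirming NANOG activation and including vehicle controls in every medium. Score 1 − (tamoxifen/vehicle) from background-corrected GFP medians.

If repression vanishes with PD but remains where ERK recovers, report dependence, supported by a CHIR-free test with 2 µM SU5402. Your original reply stands only if repression survives 18 hours of verified suppression.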